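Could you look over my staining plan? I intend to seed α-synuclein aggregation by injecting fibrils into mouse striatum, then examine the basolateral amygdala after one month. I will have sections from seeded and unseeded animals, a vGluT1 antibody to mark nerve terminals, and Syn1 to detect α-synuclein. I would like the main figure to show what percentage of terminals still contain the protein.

Add the antibody Syn9027, because your percentage depends heavily on that choice. In this model, Syn1 labels about a quarter of vGluT1 terminals and Syn9027 about three quarters, while mean intensity drops by roughly a third with either. Which count is closer to the truth remains unresolved.

Start with a few mice per group. Stain adjacent sections in a single run, pairing vGluT1 with each antibody, and include negative controls, preferably knockout tissue. Choose terminals in the vGluT1 channel only and record their density. Outline 20 per image and measure α-synuclein intensity minus background.

Keep each antibody's cutoff the same for both groups, average by mouse, and compute percent loss as 100 × (1 − seeded mean / unseeded mean).

Next, divide terminal intensities by the relevant antibody's unseeded mean and score both stains at several shared cutoffs above background. A gap that disappears came from scoring, so lead with intensity. If it remains, try antigen retrieval to look for hidden binding sites.

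Build the figure around intensity and positive fraction for both antibodies, and leave "empty" out of the legend.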